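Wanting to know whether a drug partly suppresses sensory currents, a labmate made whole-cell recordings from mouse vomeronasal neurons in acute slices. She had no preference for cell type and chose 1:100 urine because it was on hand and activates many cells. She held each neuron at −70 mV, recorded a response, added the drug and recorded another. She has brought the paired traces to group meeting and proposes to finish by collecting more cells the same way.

Change the stimulus to 10 nM 17β-estradiol 3,17-disulfate (E1050) before recording further. Responsive neurons should carry about 500 pA at her holding potential, against about 2–4 pA with urine. A one-fifth block is thus around 100 pA instead of a fraction of a picoampere. Her present traces cannot reliably separate such an effect from noise, and adding cells will not sharpen any individual cell's estimate.

She should aim for the apical layer and expect to discard most neurons, roughly nine in ten even when things go well. In each responder, she should give repeated 5 s pulses in vehicle to settle the spacing, check rundown and measure the coefficient of variation. She needs enough repeats, n, that this coefficient times √(2/n) falls under 0.07. Block is then 1 − I(drug)/I(control), provided the current returns on washout.

Only a small set of recordings from mutant mice supports the large amplitude, so she should confirm it in her own preparation. Any inhibition will describe these apical cells without identifying where the drug acts.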